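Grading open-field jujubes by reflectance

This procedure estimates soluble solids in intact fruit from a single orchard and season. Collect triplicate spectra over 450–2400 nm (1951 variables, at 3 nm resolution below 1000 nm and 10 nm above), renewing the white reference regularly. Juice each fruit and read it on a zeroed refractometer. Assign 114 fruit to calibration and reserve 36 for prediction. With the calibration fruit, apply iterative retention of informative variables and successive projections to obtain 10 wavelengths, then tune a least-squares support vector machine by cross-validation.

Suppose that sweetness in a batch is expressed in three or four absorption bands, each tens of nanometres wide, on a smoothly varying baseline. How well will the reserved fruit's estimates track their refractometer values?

We can start by asking what separates the 36 reserved fruit from the 114 that teach the model. They share an orchard, season, instrument and refractometer procedure, and renewing the white reference limits drift. A common instrumental bias is therefore absorbed into the calibration. Differences in skin, curvature and light scattering won't cancel fruit by fruit, and reflectance samples the outer flesh while juice averages more deeply. However, both sets should span similar variation, so we expect some scatter without much systematic offset. A serious bias would need the reserved fruit to differ as a group, for example by being measured much warmer, and nothing suggests that.

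Next, could reducing 1951 variables to 10 throw away the sweetness signal? That would matter if there were many independent, narrow features. Here we have three or four bands, each tens of nanometres wide, sampled about every nanometre at 3 to 10 nm resolution. Neighbouring variables are largely repeating each other. One wavelength per band leaves six or seven to describe the smooth baseline and overlapping absorption, and successive projections specifically favours wavelengths that aren't redundant. We lose some noise averaging, but with triplicate spectra that cost is probably small beside the variation between fruit.

Finally, selecting wavelengths before cross-validation can make the tuning error look optimistic. The reserved fruit take no part in selection or tuning, though, so their errors remain a fair test.

We should therefore expect the reserved estimates to track the refractometer values well, with accuracy close to that of a full-spectrum model and possibly better. The exact correlation depends on how widely sweetness ranges, and the prediction error may be somewhat above the cross-validation figure. The procedure is sound for grading fruit from this orchard and season.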